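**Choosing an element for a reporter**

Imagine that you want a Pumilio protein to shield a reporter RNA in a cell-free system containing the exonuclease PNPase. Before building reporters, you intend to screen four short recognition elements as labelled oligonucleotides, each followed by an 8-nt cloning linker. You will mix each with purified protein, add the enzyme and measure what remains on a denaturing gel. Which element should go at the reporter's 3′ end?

Choose the element and its end position together. PNPase can digest a short site carrying a 3′ tail even when a repeat protein binds that site, so screening only linker-bearing RNAs risks discarding a useful element. Findings vary among labs and the effect is not established for Pumilio, which makes a direct comparison the place to start.

Prepare every element twice, once with the linker and once ending no more than one nucleotide past the element. Digest the pairs in parallel. For each RNA, divide the surviving full-length signal by the signal from a reaction with Pumilio but no PNPase. Include an equal-mass BSA control and a nonbinding RNA, and adjust the digestion if either leaves RNA behind.

Keep the linker if that version survives or leaves a Pumilio-dependent fragment. If both versions vanish, confirm binding by gel shift, then try a longer site or less enzyme. If only the trimmed version survives, carry that element forward and design the first reporter to end at the same position.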